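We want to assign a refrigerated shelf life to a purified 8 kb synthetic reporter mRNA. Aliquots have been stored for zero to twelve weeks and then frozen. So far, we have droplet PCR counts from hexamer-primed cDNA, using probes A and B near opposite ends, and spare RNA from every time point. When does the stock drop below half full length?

Molecules enter droplets independently. With mean loadings a (A-only), b (B-only) and L (linked), the A-negative, B-negative and empty fractions are P = exp(−a−L), Q = exp(−b−L) and E = exp(−a−b−L). Hence L = ln[E/(PQ)]. Track L/[L + (a+b)/2] until it crosses 0.5.

This assumes the ends travel together. Hexamer or oligo(dT) copying can lose that connection, understating shelf life, so remeasure with reverse transcription inside droplets. Overlapping cellular transcripts below 3 kb instead suit bulk SuperScript IV with one gene-specific 3′ primer.

Both routes can mimic breakage, and labs differ inexplicably, so validate with RNA of known integrity.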